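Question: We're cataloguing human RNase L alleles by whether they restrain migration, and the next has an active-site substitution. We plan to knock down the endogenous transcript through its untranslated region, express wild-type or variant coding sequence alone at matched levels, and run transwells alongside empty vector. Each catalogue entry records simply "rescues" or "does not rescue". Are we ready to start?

Best answer: Most people would ask whether the knockdown will also silence your constructs, but they lack the targeted region.

More interesting is your use of a single altered protein, since one change can do several kinds of damage. Mutating the catalytic aspartate of the yeast lipid pump Drs2p, for example, both stops the pump and sharply lowers its yield, possibly through weaker subunit association. Your variant might lose partner binding along with cleavage, and anyone using it to infer a need for catalysis could be fooled.

But that mistake arises only when you assign the failure to a particular function. Your catalogue asks whether this allele works, and any additional damage is a real property of the allele. "Does not rescue" would be correct whichever defect was responsible. Run wild type, variant and empty vector as planned.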